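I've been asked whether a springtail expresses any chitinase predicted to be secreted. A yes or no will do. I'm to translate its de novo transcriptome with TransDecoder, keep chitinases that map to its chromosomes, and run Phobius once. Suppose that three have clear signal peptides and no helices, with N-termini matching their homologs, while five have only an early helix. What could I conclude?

Fungal food is the obvious source of stray chitinases, but mapping to the animal's chromosomes deals with that.

I pause longer over feeding guessed starts to a position-sensitive predictor, since extra sequence in front can disguise a terminal feature. If TransDecoder starts too early, Phobius can report a real signal peptide as a transmembrane helix. That could well apply to some of the five. For a census, I'd trim them to the nearest methionine upstream of the helix and rerun.

But rescuing them could only raise the count from three to at most eight, and the answer is yes throughout that range. I'll do the single pass. Given that result, I'd report that the springtail expresses chitinases predicted to be secreted, and list the three as evidence.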